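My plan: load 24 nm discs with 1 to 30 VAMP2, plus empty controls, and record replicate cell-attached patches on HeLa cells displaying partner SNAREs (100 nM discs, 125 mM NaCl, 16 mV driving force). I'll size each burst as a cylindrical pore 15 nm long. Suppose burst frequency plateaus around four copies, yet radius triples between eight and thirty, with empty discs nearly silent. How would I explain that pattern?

For a cylinder of fixed length, conductance scales with radius squared, so tripling the radius means roughly ninefold more conductance. Could several small pores in one disc supply that? Going from eight to thirty copies provides under four times as many SNAREs, so proportionally more pores would only about double the apparent radius, even if all opened together. Extra pores therefore fall well short, and widening is the sensible reading.

The pattern suggests that opening and dilation have different requirements. About four copies, roughly two per face, suffice to open pores at the maximal rate. Further complexes zippering and crowding at the neck then drive expansion against the membrane's resistance. Nearly silent empty discs confirm that the bursts depend on VAMP2.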